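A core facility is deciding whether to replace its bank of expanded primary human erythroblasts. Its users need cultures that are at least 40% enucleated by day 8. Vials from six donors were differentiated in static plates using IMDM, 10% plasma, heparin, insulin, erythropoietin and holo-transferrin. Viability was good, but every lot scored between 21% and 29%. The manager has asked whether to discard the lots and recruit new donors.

**1. Do these scores justify discarding the bank?**

They do not, because they describe the cells and their medium together. IMDM departs from blood in its nutrients and salts, and it can limit terminal differentiation even when plasma makes up a tenth of the culture. Cells that reach about a quarter enucleated in IMDM may exceed half by the same day in human plasma-like medium (HPLM), and become more numerous as well. New donors could easily fail in the same way.

**2. What should the facility do before deciding?**

It should thaw at least three lots and seed each at one density in both IMDM and HPLM. Every well receives 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% human serum. Less serum reduces enucleation. Insulin and heparin can be left out, although using 10% plasma instead requires 4 U/mL heparin to prevent clots.

For serum-free work, cholesterol must come from 10 µg/mL low-density lipoprotein or from 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yields may be slightly lower.

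Staff should replace the medium on days 3 and 6. Erythropoietin is dispensable after day 3, whereas serum and transferrin are needed through day 6. On day 8, they should count viable cells, excluding free nuclei smaller than about 7 µm, measure the CD235a-positive, DRAQ5-negative fraction, and verify it on cytospins.

**3. How should the outcome guide the decision?**

Lots that pass in HPLM should be kept, and the rest of the bank should be retested before any disposal. The working medium should be chosen by viable count × enucleated fraction ÷ cells seeded, since percentages alone ignore cell numbers. Local confirmation matters because support for HPLM comes from a single laboratory. Users who need normal deformability, oxygen binding or survival in vivo must establish those separately.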